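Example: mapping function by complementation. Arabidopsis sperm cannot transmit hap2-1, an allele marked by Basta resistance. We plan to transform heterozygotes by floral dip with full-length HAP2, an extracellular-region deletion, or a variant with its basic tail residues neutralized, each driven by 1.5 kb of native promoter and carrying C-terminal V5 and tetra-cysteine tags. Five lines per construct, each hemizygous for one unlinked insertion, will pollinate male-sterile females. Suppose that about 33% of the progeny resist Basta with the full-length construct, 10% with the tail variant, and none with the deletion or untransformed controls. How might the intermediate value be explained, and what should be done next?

Each line makes four equally frequent pollen classes: two carrying wild-type HAP2, one carrying hap2-1 with the transgene, and one carrying hap2-1 alone. If the third succeeds with relative efficiency r, the resistant fraction is r/(2 + r). Thus 33% is the ceiling for full rescue, and 10% gives r of about 0.22. Among 300 seedlings, that means roughly 30 resistant plants, against 100 for full rescue and none for failure.

The tags adjoin the tail and might impair it. To explain the result alone, they would have to cut transmission efficiency by nearly 80%, yet the identically tagged full-length protein reaches the ceiling. Saturation could conceal a small tag penalty, but the difference between constructs still requires the substitutions.

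The variant might instead be less abundant. Insertion position can change expression severalfold, but is unlikely to hold five variant lines near 10% while sparing five full-length lines. Reduced stability or delivery to the sperm surface is more plausible, and would itself be a consequence of neutralizing the tail.

Ovules also run out. A heavy pollination puts hundreds of grains in competition for roughly 50 ovules, and an ovule left unfertilized can admit a second tube hours later. Slow or failed fusion can therefore be replaced by wild-type fertilization. This makes 0.22 a measure of competitive success rather than fusion rate, without creating a defect where none exists.

The likeliest explanation is partial loss of function: the basic residues contribute to HAP2 activity, stability or localization, but are not indispensable. The next steps are to confirm that individual lines agree, verify that resistant progeny carry the transgene, and compare V5 abundance and localization in sperm. Sparse pollinations scored for seed set would test fertilization with little competition, and substitutions that preserve positive charge would test whether charge is the relevant property.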